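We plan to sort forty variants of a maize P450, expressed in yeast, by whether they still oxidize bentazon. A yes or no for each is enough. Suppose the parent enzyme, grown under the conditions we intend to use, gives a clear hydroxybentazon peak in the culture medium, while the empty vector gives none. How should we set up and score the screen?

Begin with what a peak in the medium requires. Substrate must reach the enzyme, be oxidized, and leave enough product outside the cells to detect. A blank could therefore reflect either the enzyme or the assay. Active maize P450s can, for example, look blank in cultures fed nicosulfuron even though their microsomes hydroxylate it.

It follows that a blank becomes interpretable once a known enzyme gives product from the same substrate in the same format. Your parent enzyme does exactly that with bentazon, and the clean empty vector rules out the yeast as the source. Ordinary feeding is therefore sufficient.

1. Add bentazon to 25 µM in 1 mL of each induced culture, including the parent and the empty vector.
2. Incubate for 24 hours at 30 °C.
3. Pellet the cells and analyze the supernatants by LC–MS.
4. Look for the mass and retention time of the parent's product.

Specific activities would require microsomes, but you need only evidence of turnover. Score variants with that peak as active, and report the others as below the assay's detection limit.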